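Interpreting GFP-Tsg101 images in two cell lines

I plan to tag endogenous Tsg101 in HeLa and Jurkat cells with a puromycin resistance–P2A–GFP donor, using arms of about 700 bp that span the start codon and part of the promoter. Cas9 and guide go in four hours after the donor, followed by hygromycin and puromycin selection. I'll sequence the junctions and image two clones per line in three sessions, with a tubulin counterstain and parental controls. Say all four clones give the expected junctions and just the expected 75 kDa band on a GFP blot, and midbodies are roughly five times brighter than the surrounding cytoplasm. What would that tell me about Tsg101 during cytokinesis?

It would tell you that Tsg101 expressed from its own locus concentrates at the midbody during cytokinesis in both HeLa and Jurkat cells. That fits its established role in linking CEP55 to the ESCRT machinery that carries out abscission.

The junctions place GFP at the intended site, and 75 kDa is about right for GFP joined to Tsg101. Since your donor carries part of the promoter, a randomly integrated copy could in principle make GFP independently. However, that would normally give free GFP near 27 kDa or a fusion of another size, and you see neither. The single band also indicates efficient P2A separation, so the fluorescence can be assigned to the intended protein.

Tubulin identifies the intercellular bridge, and the parental cells show how much signal that dense structure gives without GFP. Roughly fivefold enrichment in four clones across two lines is hard to explain as a clonal accident. You can report it as midbody recruitment of endogenously tagged Tsg101, although showing that abscission requires it would take a depletion experiment.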